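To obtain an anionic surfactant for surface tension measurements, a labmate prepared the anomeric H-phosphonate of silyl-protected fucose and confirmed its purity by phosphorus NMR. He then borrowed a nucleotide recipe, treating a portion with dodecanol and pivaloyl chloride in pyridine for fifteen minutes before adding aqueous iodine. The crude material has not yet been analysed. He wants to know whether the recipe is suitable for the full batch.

The solvent puts his sugar at risk. Silylated deoxysugars are reactive, and pyridine can displace their activated anomeric phosphorus group, diverting much of the material into an N-glycosyl pyridinium salt. He should couple in hindered 2,6-lutidine for about a day, following progress by ³¹P NMR, and then oxidise at 0 °C with iodine in 50:1 lutidine/water. Around 40% is a reasonable planning yield. Fucose is untested, so he should first confirm on a small portion that the product's anomeric proton still couples to phosphorus.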